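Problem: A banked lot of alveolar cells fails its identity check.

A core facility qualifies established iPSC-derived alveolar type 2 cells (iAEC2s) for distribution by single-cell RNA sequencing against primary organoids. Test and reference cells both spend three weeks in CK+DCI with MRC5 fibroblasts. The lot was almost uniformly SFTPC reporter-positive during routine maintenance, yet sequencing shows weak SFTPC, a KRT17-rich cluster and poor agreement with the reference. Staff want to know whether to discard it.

Likely cause: The assay may have altered the cells. MRC5 supports primary organoids but, within seven days, suppresses SFTPC in iAEC2s and drives some into a KRT17-positive transitional state. Prolonged culture adds further drift.

Remedy: Hold the lot and retest it without feeders. Start primary cocultures roughly 21 days ahead and iAEC2s roughly seven days ahead, then capture together at comparable confluence. Record the unequal feeders and durations.

Confirmation: This explanation rests on limited evidence, so compare SFTPC and KRT17 in sister wells after one week with or without MRC5.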